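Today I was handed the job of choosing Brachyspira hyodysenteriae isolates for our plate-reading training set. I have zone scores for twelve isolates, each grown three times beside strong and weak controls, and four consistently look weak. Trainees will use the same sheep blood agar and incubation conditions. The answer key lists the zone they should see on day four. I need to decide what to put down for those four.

I will enter all four as weak on this agar at day four, using the scores I have. If I were labelling their haemolytic capacity, I would test supernatants at OD600 0.25 and 0.55, because a plate-weak isolate can reach the strong reference in denser broth. But this key describes plate appearance under one fixed condition, and I have measured exactly that. Later activity in broth could not change the correct answer. The repeats agree, so I will write the medium and incubation conditions on the key and finish it.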